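Inflating an isolated mouse colon for about 100 seconds makes its sensory nerves fire, but blocking the peptide substance P changes nothing detectable. The stimulus is probably too short to release much. With slow inflation to a higher pressure, the same blocker reduces firing.

Intestinal organoids set a similar trap. A compound that boosts stem cell induction soon after the cultures are split can do nothing a few days later, probably because the signal that it prolongs has subsided. Either negative result describes the test conditions more than the compound.

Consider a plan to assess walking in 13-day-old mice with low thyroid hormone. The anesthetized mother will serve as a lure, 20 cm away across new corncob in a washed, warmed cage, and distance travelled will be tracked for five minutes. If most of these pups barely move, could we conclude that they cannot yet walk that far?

An inability would here be inferred from one simplified setting. Yet a capacity shows itself only when the conditions that engage it are present. Walking corresponds to the compound's hidden activity, and a familiar smell underfoot to the long inflation or the early signal. Without it, mobility will tend to be underestimated, and fear could be reported as motor delay.

The conclusion would not follow, because even healthy pups of this age may mostly freeze on entirely clean bedding, probably from unfamiliarity. The mother's scent alone is not enough. Cover the floor evenly with 30 cc of soiled bedding from the pup's own cage mixed into 100 cc of clean corncob, renewing it each trial. Include untreated pups, and interpret the others' poor progress only if most of those controls reach the mother.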